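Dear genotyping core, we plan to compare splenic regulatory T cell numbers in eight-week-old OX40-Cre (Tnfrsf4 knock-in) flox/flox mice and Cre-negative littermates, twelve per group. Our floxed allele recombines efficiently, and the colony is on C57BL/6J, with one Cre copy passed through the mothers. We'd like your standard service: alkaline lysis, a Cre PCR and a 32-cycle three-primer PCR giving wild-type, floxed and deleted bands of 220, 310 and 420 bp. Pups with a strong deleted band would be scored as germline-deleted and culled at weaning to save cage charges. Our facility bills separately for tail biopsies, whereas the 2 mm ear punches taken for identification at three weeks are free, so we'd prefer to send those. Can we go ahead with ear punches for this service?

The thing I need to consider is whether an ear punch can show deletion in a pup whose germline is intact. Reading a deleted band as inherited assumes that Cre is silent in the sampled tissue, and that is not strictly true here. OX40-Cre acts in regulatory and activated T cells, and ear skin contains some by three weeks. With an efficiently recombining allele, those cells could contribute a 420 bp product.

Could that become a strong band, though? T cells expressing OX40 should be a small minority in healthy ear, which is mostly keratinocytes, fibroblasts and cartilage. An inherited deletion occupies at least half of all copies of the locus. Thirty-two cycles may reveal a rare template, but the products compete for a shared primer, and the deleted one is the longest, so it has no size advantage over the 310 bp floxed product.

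A strong band would thus need deletion in a large share of the ear's cells. Inheritance is one way to get that, and Cre activity in the skin itself is another. The two make different predictions across litters. An inherited deletion can occur in pups with or without Cre, while local activity should appear in virtually every Cre-positive pup and spare the Cre-negative ones.

That logic supplies a check, but gives me no reason to suspect skin cells. Only experimental evidence, so far limited, indicates that OX40-Cre does recombine extensively in normal epidermis and hair follicles. Your correctly bred experimental pups are therefore likely to give strong deleted bands and be culled by mistake. Maternal transmission does not prevent this, and a tail biopsy would sample epidermis again.

Please use the ear punches, but do not order the service with that culling rule. Keep all Cre-positive flox/flox pups, and read the first two litters with Cre status beside each lane, where I expect the deleted band to follow Cre. Reserve culling for Cre-negative pups that carry it. To settle inheritance in the Cre-positive animals, genotype sorted splenic B cells at harvest, since these should retain intact floxed alleles, and exclude any mouse whose B cells show substantial deletion.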